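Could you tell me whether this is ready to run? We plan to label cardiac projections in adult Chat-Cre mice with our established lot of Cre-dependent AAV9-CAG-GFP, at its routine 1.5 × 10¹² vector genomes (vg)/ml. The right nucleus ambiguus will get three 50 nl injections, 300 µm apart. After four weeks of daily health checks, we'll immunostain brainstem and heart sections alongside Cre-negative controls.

I paused over the long wait after an injection into tissue that the animal can't live without. Harm there can surface well after a good recovery and take your subjects before you collect anything. AAV in the ventrolateral medulla has been reported to cause sudden toxicity at two to three weeks, for unknown reasons, so concentrated stock could cost you hearts due at week four.

Your dose, though, comes to about 2.3 × 10⁸ vg. The reported way to avoid the problem while still labeling cardiac ganglia is 50 nl at each of three sites at 1–2 × 10¹² vg/ml, usually a tenfold dilution of stock. You are already there, with the same kind of vector and a familiar lot. Don't dilute further, and run it as written.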